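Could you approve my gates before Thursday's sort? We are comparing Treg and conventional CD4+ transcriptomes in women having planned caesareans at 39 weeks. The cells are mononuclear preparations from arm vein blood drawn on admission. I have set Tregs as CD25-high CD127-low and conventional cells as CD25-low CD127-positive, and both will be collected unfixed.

A hasty redesign would treat these as decidual cells merely because the donors are pregnant. In decidua, some Tregs carry CD127, which favours a CD25-high CD26-low gate, and conventional cells are taken as CD25-low/intermediate to retain probable effectors rich in PD-1. Findings there vary between groups and need local confirmation. Your cells come from venous blood, where CD25 and CD127 separate the lineages well. Go ahead on Thursday with both gates as drawn, and run a routine FOXP3 and Helios check on a little of each fraction.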